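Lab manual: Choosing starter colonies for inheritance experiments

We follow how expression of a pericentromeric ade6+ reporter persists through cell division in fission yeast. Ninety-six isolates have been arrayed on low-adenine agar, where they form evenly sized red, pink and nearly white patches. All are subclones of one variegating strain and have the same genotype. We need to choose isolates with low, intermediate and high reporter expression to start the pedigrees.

1. Check what differs between isolates. In deletion libraries, growth without adenine gives a better shortlist than pinkness, possibly because many deletions affect pigment independently of silencing. These isolates share one genotype, so that concern does not apply.
2. Score colour as usual, comparing patches of equal age because pigment accumulates over time.
3. Pick red, pink and white isolates to represent low, intermediate and high average expression.
4. Replate them promptly on low adenine, since expression states can switch and this medium lets both silent and expressing cells grow.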